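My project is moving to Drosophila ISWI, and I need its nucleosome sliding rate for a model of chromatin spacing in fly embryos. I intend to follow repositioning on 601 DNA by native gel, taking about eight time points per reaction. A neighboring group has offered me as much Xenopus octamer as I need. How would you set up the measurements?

Most people would simply use the donated octamer. However, Xenopus histones slow budding yeast INO80 roughly fiftyfold at 10°C on long-flank nucleosomes, compared with yeast histones. Whether histone source matters for ISWI is not established, so test it on a small scale.

Assemble Xenopus and Drosophila nucleosomes on identical DNA. Run their gel time courses together under matching conditions, with no-ATP controls, sampling early enough to catch the rise. If the rates fall within about twofold, accept the donation. If the gap is larger in either direction, measure your model's rate with fly histones.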